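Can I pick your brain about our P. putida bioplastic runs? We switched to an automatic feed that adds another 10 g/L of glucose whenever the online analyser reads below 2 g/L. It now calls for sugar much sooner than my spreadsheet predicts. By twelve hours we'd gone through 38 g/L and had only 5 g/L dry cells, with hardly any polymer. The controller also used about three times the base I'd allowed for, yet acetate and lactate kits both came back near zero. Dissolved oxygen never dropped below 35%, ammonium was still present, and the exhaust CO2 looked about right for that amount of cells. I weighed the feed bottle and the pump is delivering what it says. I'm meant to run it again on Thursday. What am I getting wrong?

Your cells are almost certainly oxidising glucose to gluconate and 2-ketogluconate. These consume base, release no CO2 and escape your analyser and kits, so the controller feeds while carbon is still plentiful. Your biomass explains only about 10 to 13 g/L of the glucose. Polymer is probably low because ammonium never ran out.

- Before Thursday, test saved supernatant for both acids by HPLC. A gluconate kit is quicker but misses 2-ketogluconate.
- Replace the pulses with a glucose-limited exponential feed, starting around 0.15 to 0.2 per hour and assuming 0.4 g cells per gram. Cut back if base demand outruns growth.
- Let ammonium run out at your target biomass, then reduce the feed. If your base is ammonia, switch to NaOH or KOH then.

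If you can't reprogram it, give 2 g/L pulses only when dissolved oxygen rises and CO2 falls.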